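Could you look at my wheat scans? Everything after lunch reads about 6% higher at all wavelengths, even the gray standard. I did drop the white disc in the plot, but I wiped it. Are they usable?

Yes, very probably. The disc is likely still dirty, and a reference about 6% darker makes everything read about 6% higher, including your gray standard. Confirm by scanning it against a clean panel before washing it.

Divide the mean morning gray spectrum by the afternoon one, and multiply each afternoon scan by that ratio, wavelength by wavelength. If the gray readings varied after lunch, correct each white reference batch separately. Keep the originals. Ratios such as NDVI will barely have changed.

If the disc is Spectralon, rinse it with distilled water and, if needed, wet sand it with 220 to 240 grit waterproof paper until water beads off. Let it dry fully, then check that the gray returns to its morning value.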